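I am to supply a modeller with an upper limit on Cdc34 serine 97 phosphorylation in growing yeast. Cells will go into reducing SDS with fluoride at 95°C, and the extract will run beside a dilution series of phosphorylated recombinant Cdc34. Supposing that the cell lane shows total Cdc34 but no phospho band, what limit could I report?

A dead antibody would be the obvious fear, but the dilution series would expose that. What bothers me is that the standard skips a step that the sample must pass through. Any signal lost in such a step is counted as never having existed, however good the calibration.

My standards measure the blot's sensitivity and say nothing about extraction. I could therefore set the ceiling far too low, and the modeller would drop a real modification. Indeed, for unknown reasons, hot SDS extraction can erase this site's signal despite inhibitors, while total Cdc34 stays visible.

So I could report no limit from that blank. First I'll freeze two pellets from one culture, extract one hot, and break the other with glass beads in cold 1% Triton buffer containing 50 mM NaF and 5 mM EDTA, leaving it unheated. I'll load 50 µg of each and compare phospho-to-total ratios. If a specific band appears only after bead lysis, I'll tell the modeller that the site is phosphorylated, with its occupancy still unmeasured.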